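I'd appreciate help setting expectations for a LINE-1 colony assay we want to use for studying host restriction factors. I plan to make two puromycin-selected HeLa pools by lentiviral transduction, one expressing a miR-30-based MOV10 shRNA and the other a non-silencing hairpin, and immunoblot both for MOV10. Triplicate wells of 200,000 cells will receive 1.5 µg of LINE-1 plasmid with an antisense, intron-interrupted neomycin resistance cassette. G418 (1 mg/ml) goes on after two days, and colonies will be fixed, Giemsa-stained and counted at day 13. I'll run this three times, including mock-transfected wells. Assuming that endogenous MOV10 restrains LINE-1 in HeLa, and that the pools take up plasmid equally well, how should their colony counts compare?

A G418-resistant colony arises when the LINE-1 transcript is spliced, reverse transcribed and integrated, and the cell then grows into a visible clone. If the comparison proved misleading despite a convincing immunoblot and empty mock wells, the likeliest unseen step would be that outgrowth, since neither control shows how efficiently a resistant cell forms a colony.

MOV10 depletion could slow growth or reduce survival, concealing extra insertions. To erase a two- or threefold increase, however, it would have to cut colony formation by half to two-thirds. That is unlikely in pools that expand normally after puromycin selection, although a parallel transfection with an intronless neomycin resistance plasmid would measure it directly.

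Further back, the hairpin could silence another gene that affects retrotransposition, which the MOV10 blot would also miss. To reverse the prediction, this would have to oppose and outweigh the loss of a real restriction factor, and nothing here suggests such a coincidence. A second hairpin or an shRNA-resistant rescue would strengthen attribution to MOV10, but the possibility does not change the expected direction. The puromycin marker itself gives no G418 resistance, so the two selections are compatible.

The MOV10 knockdown pool should therefore give more colonies than the non-silencing pool, with essentially none in mock-transfected wells. An increase of roughly two- to severalfold is a reasonable expectation, depending on the depth of knockdown. With equal plasmid uptake and colonies sparse enough to count separately, the ratio is a fair measure of relative retrotransposition, and the plan can proceed as described.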